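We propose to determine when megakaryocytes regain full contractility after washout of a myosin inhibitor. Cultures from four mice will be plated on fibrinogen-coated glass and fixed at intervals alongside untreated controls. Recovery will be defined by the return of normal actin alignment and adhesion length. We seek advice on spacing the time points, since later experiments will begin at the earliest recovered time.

Before spacing the samples, reconsider using restored appearance to mean restored strength. An output that saturates early looks complete while its driver is still far below normal. In ageing mice, sounds emitted by the ear can remain almost youthful despite extensive hair cell loss, perhaps because the remaining cells are adequate.

Platelets keep their shape at half force, apparently needing little myosin to do so. I suspect their parent cells do too. If so, you would date recovery too early and start experiments on weakened cells.

In platelets, mild inhibition shows up as looser molecular packing, with adhesion length scarcely affected. Please pilot STORM for vinculin nanocluster area and density, and STED for F-actin intensity per bundle width and myosin IIA cluster intensity. Compare 3 µM blebbistatin with vehicle, checking force on microposts. If the approach transfers, weaker megakaryocytes should have broader, sparser vinculin clusters and lower values for both intensities. Then extend your schedule until these measures return to control levels, and concentrate the time points around that return.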